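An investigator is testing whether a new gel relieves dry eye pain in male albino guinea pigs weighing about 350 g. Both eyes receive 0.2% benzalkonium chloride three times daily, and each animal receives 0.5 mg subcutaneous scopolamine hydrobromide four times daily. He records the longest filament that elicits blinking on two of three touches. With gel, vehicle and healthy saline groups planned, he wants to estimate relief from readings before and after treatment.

Start with what determines a reading. Longer filaments press more gently, so write the response length schematically as

L = N + S − I − A,

where N is normal length, S is sensitization, I is sensation lost through injury, and A is analgesia. Subtracting an untreated baseline gives

ΔL = ΔS − ΔI − A.

Around day 10, injury probably dominates, since corneas are swollen, sometimes ulcerated and barely responsive. By day 21, acute damage has largely subsided despite unchanged dosing, and L is roughly twice normal. An early baseline therefore makes −ΔI large and positive, obscuring relief.

To minimize that term, wait until day 21, with veterinary monitoring and humane endpoints in place. Randomize when ulcers and edema have mostly cleared, dryness remains and L exceeds control values. The crossover date is unmapped and the evidence slight, so review welfare and retest animals that are not ready.

Next, maintain both inducing agents during treatment on days 22–35, because withdrawal would add another unknown.

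Finally, S tends to keep growing, so subtract concurrent vehicle change:

A ≈ mean ΔL(vehicle) − mean ΔL(gel).

The 60 mm ceiling can shrink this estimate. Since I and A both shorten L, accept it as analgesia only if corneas have not deteriorated.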